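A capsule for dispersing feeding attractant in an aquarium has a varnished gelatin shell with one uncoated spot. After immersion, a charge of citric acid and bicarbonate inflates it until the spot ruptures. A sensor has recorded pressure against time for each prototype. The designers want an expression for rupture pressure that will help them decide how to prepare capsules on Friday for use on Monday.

Each rupture marks the moment when rising gas pressure meets the outlet's strength, which appears to fall as gelatin soaks.

As a rough model, let pressure after a lag L be P = r(t − L), and let strength be S = S₀ − kt. Equating them gives the rupture time, t = (S₀ + rL)/(r + k). Substitution gives

P at rupture = r(S₀ − kL)/(r + k), provided kL < S₀.

For a waterproof outlet, k is zero and speed drops out. Otherwise, a longer lag or shallower slope lowers rupture pressure. Drying the acid, the obvious preservative step, slows gas production because little water crosses the varnish and the monohydrate's own water matters. Expect to lose more than half the pressure.

For a weekend, therefore, keep that water and dry the surroundings. Assemble and heat-seal in foil at 15–19% relative humidity, and store at room temperature without desiccant. If dried acid is essential, reduce k by shielding the outlet during pressurization.

The straight lines are simplifications, and the mechanism is inferred. Check lag, slope and rupture pressure in at least five fresh and five stored capsules.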